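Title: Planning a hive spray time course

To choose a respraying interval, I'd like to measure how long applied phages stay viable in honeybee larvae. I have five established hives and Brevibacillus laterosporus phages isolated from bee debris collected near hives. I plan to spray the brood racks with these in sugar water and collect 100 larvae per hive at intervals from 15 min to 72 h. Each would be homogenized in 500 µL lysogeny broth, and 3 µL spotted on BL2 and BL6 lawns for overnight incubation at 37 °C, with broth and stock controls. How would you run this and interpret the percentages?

Since your phages came from bee debris, it is fair to ask whether larvae already carry phages that clear BL2 and BL6. However, 3 µL samples only 0.6% of the homogenate, so one plaque represents roughly 170 infectious particles per larva. Many larvae would need to carry that much to distort your curve. Occasional positives are plausible, but recovery from debris, which pools material from a whole colony, doesn't imply such loads in individual larvae. I would expect a small background, well below the signal after spraying.

Larval turnover matters more at the late times. Larvae feed for only five or six days, so by 72 hours roughly half the open brood will have hatched since spraying. That lowers the percentage independently of phage decay, although it is relevant to respraying.

I would go ahead, sampling just before spraying and at 15 minutes and 1, 3, 6, 12, 24, 48 and 72 hours. Take similarly aged larvae from across the sprayed frames, use clean tools, rinse off surface spray, and spin down and filter the homogenates so that resident bacteria don't overgrow the spots. Score each lawn separately, and dilute a few positives to confirm discrete plaques.

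Read each hive's percentage against its baseline as the share of larvae carrying detectable viable phage. Expect an early rise followed by a decline, attributable to your spray. Respray before coverage falls below your chosen target, remembering that negatives may hold a little phage and that detection alone doesn't establish a protective dose.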